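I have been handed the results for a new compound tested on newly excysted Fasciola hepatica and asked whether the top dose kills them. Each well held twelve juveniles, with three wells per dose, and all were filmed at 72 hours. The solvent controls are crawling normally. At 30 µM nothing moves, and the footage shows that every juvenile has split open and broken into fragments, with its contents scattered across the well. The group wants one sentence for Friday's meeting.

My first thought is whether these flukes could merely be paralysed. That matters when motionless juveniles are still whole, because they can stay alive for days at doses far above the motility IC50, and I would then need live/dead staining before claiming a kill. These have fallen to pieces, however, which establishes death independently of movement. A stain would add nothing to that answer. I will count them as dead and write that 30 µM killed all the juveniles by 72 hours, as shown by their disintegration, while the controls stayed active.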